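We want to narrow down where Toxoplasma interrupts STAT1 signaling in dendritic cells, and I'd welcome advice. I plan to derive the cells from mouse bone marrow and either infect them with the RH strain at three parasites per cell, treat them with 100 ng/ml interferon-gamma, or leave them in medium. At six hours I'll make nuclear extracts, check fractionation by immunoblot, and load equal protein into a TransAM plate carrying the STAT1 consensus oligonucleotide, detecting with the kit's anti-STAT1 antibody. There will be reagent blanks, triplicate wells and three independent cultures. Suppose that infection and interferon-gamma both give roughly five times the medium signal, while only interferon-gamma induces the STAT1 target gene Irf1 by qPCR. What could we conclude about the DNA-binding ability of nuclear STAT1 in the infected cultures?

If a conclusion of intact DNA binding later proved wrong, the step to suspect would be capture on the plate. Reagent blanks contain no extract, and fractionation blots say nothing about sequence recognition, so neither would reveal protein sticking to the well or to any DNA.

To explain the result, however, that sticking would have to rise fivefold with infection at equal protein loading, survive washing and be recognized by the STAT1 antibody. General stickiness is already represented in the medium extract, and these assays normally include carrier DNA to suppress nonspecific binding. Sequence-specific capture is much likelier. Competition with excess wild-type and mutant oligonucleotide would confirm it cheaply.

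The signal could also come from uninfected bystanders responding to secreted interferon. At three parasites per cell, though, most cells should be infected, and enough normally responding bystanders to match the interferon-gamma signal should also have induced Irf1. That explanation fits poorly.

The reasonable conclusion is that infected cultures contain nuclear STAT1 able to bind its consensus sequence in vitro, with total binding activity per unit of extract roughly comparable to that after interferon-gamma. The lack of Irf1 induction is therefore not explained by a general failure of nuclear entry or DNA binding, and points to a later step, such as engagement of the native promoter or recruitment of the transcriptional machinery. Binding to a naked oligonucleotide does not establish occupancy in chromatin, so STAT1 chromatin immunoprecipitation at Irf1 is the useful next step.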